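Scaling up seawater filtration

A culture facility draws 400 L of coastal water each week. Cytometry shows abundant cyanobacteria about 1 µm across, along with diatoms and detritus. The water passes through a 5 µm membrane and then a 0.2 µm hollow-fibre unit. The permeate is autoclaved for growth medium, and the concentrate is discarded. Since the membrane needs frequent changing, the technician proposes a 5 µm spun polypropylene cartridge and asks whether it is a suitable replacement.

Fibrous cartridges catch cells far smaller than their rating within the filter wall. When those cells are the harvest, this calls for a much coarser grade, chosen by measured cell recovery. Here, however, the product is the water. Any cyanobacterium held in the cartridge would have been thrown away at the next stage, so its capture costs nothing. The technician should fit the 5 µm cartridge as proposed, flush it according to the maker's instructions, and replace it when the pressure drop reaches the stated limit. Flow, service life and price are the appropriate grounds for selection.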